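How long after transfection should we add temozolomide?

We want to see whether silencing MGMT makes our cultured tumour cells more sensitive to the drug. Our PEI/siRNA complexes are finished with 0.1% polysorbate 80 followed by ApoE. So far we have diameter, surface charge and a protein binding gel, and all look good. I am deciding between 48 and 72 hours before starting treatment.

Settle delivery first, or failed transfection could look like a lack of sensitization. Although polysorbate anchors ApoE on solid particles, it can stop polyplexes entering cells, even with normal diameter and charge and extra ApoE bound. Skip it, and mix ApoE directly into the formed complexes (12.5 µg/mL, one hour, room temperature). Evidence across cell lines is lacking, so verify uptake against free siRNA and uncoated complexes, then time the drug by when MGMT protein falls. If it never falls, consider a hydrophobic polymer, which should benefit more from ApoE than PEI's slight gain.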